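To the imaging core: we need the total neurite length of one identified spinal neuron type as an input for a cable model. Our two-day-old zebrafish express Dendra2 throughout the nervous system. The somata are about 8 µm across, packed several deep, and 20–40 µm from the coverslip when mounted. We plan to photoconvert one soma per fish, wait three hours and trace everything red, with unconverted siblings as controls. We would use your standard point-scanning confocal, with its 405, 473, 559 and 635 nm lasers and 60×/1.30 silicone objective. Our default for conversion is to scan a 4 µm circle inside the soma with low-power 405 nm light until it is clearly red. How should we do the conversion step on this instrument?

If we trace everything red, then all of it has to belong to one cell, so let's see what each laser would do. The 4 µm circle fits comfortably inside the soma, and 20–40 µm is an easy depth for the silicone objective. But the 405 nm beam also converts Dendra2 on its way into and out of focus, and the pinhole only restricts what we detect.

Would the high aperture save us? It spreads the light quickly, but roughly the same number of photons crosses every plane, and your somata are stacked with Dendra2 in all of them. The cells directly above and below would intercept a sizeable share, as would passing axons. Lowering the power just lengthens the exposure, since conversion follows accumulated dose. The target should be brightest, but a faint neighbour's thick process could rival its finest branches and inflate the length. Unconverted siblings wouldn't reveal that.

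So we want conversion that falls off more steeply with depth. The 473 nm laser is there to image green Dendra2, but it also drives it into a short-lived state from which red or near-infrared light can convert it. That's primed conversion, and the 635 nm line should be able to supply the second step. Because it depends on both intensities, it should favour their shared focus. With beams on the same path, confinement won't be perfect, especially if we saturate the primed state, and I haven't seen the efficiency measured on this instrument. Still, it offers a depth selectivity that 405 nm lacks.

That also means keeping 635 nm off during imaging and using little blue light to find the cell. The 559 nm line can read out the red form.

Then there's filling. At a diffusion coefficient of around 10–20 µm²/s, three hours carries protein roughly half a millimetre, so a long axon could fade before it ends.

I'd convert with simultaneous 473 and 635 nm light on a small spot at the soma's centre, starting with weak blue and strong red in short bouts. Take a z-stack immediately afterwards, and trace only fish with a single red soma and no separately converted fibres. In the first few, image again later to confirm that three hours reaches the tips.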